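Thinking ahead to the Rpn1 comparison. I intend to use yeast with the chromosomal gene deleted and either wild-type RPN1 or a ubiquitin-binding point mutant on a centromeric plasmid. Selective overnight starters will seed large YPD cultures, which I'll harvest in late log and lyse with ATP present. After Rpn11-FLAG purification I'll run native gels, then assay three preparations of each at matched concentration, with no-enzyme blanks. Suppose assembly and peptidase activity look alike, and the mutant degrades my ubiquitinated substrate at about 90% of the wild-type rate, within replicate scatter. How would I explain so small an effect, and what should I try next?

My first thought is whether the purified particles really contain the mutant protein, since centromeric plasmids are occasionally lost in YPD. But RPN1 is essential and the chromosomal copy is gone, so a cell that loses the plasmid soon stops dividing. Growth itself maintains selection, and those few cells carry inherited Rpn1 of the same genotype. Rpn1 is also a structural part of the base, so a substantial population lacking it would be hard to reconcile with normal native gels. I can dismiss this explanation.

Next I ask whether the assay could hide a binding defect. If proteasome or substrate concentration is well above the apparent Km, unfolding and translocation may set the rate. For example, at ten times Km, a twofold weakening of affinity lowers the rate by only about 8%. That is large enough to matter to how I describe the result, although I cannot tell from one concentration whether it applies here.

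The biology already predicts a small effect, however. The mutation disables one ubiquitin-binding site while leaving Rpn10 and Rpn13 intact, and Rpn10 in particular can support efficient degradation of many ubiquitinated substrates. Normal assembly and peptidase activity fit a selective mutation, although neither tests ubiquitin recognition.

My likeliest explanation is therefore receptor redundancy: this Rpn1 site is largely dispensable for this substrate under these conditions. I would report no detectable defect, since 90% within scatter does not establish a 10% loss. Next I would compare wild-type and mutant Rpn1 in backgrounds with the Rpn10 UIM and Rpn13 Pru sites disabled, singly and together, using point mutations to preserve assembly. A drop from the double to the triple mutant would reveal what Rpn1 can contribute. I would run these at subsaturating concentrations, then try other chain architectures or Rad23-mediated delivery, since the same Rpn1 site also binds shuttle factors.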